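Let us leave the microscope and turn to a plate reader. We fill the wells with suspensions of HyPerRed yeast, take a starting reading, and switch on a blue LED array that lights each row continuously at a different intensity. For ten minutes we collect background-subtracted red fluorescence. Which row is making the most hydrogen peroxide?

It may be the row that ends up dimmest. Strong blue light can bleach the sensor more than peroxide brightens it, so readings hold for perhaps two minutes and then drop, faster under stronger light. That timing is uncertain, so measure it on your instrument. Give every row some wells expressing C199S, the variant that cannot sense peroxide. Normalize each well to its starting reading, then divide the sensor values by that row's C199S average at the same moment. Assuming both bleach alike, peroxide is revealed by the sensor falling less, and your ratio rises above one.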